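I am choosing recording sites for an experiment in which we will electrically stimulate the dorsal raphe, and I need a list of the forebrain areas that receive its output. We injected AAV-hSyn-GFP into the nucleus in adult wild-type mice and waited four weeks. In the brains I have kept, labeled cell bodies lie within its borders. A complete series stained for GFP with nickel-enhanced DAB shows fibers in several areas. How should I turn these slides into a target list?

The standard approach is to map every GFP terminal field, and its weakness appears when the map is attributed to a single cell type. Cre-dependent viruses aimed at serotonin neurons can also express in their neighbors, so a serotonin map requires confirming the axons in each field with serotonin transporter and serotonin antibodies.

You used a general neuronal promoter in wild-type mice to find the output of the whole nucleus. An axon from a glutamatergic or GABAergic raphe neuron belongs on your list just as much as a serotonergic one. GFP staining is therefore enough.

Start by drawing the distribution of labeled somata in each brain, since this defines the source. Align the forebrain sections to an atlas and inspect them systematically. Record winding fibers with varicosities as terminal fields, and mark smooth, straight fibers as passing through. Then rank the fields by density and by consistency across mice. Place your electrodes in the strongest reproducible ones, and describe them as dorsal raphe targets without assigning a transmitter.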